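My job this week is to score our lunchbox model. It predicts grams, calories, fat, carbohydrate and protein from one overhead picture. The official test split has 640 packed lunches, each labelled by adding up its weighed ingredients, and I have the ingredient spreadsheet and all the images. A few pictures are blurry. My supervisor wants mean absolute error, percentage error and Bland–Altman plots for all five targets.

The blurry pictures are tempting, but dropping them would probably gain a few percentage points at most. The spreadsheet could matter far more. If 15.0 g of mayonnaise were entered as 1500 g, that lunch alone could set my limits for fat and calories while affecting protein much less.

So the predictions stay closed while I tabulate quartiles, standard deviations and extremes for each split. I will also compare every ingredient with its usual portion and re-add the totals, since a normal lunch mass does not prove its components are right.

For anything suspicious, I will consult the picture. Clear decimal slips get fixed and all five targets recalculated. Big lunches that are real stay, unfixable records leave the corrected copy, and I log each decision.

Then I will score both copies. With d as prediction minus label, I need MAE = mean(|d|), 100 × MAE / each copy's mean label, and mean(d) ± 1.96 × SD(d). Stray points on the plots deserve inspection, but a miss alone is no reason for deletion. My supervisor gets both tables and the numbers altered or excluded, or one table if the labels prove sound.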